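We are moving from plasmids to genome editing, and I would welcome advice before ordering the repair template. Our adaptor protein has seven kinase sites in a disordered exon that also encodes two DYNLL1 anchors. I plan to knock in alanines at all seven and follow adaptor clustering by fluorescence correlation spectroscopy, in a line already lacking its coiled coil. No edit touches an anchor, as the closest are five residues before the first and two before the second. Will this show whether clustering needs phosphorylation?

It will not as designed, because those two edits lie within the strands that DYNLL1 holds. Each could weaken binding regardless of phosphate, and together they could abolish clustering when no coiled coil compensates.

Make the main template spare each anchor, at least five residues upstream and a short downstream margin. Edit only sites beyond those limits. Then make three more lines, carrying the first nearby substitution, the second, and both. Compare DYNLL1 binding and clustering with parental and anchor-disabled cells. If both decline, even with some binding left, you cannot yet blame lost phosphorylation.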